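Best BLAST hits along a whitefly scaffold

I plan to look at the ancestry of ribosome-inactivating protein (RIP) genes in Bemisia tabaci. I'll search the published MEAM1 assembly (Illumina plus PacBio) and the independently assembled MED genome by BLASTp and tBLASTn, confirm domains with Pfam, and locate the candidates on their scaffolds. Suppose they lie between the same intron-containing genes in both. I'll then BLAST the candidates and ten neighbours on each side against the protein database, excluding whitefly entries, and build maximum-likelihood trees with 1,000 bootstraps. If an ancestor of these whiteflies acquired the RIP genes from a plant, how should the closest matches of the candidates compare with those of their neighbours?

Let's draw 21 genes in a row, with the candidate in the middle. At very roughly one gene per 40 kb, we are looking at something under a megabase. The neighbours should have been inherited through the insect lineage, while the candidate would have a separate history.

Could an assembler have stitched plant DNA from the diet into that stretch? We would need two false joins in MEAM1, where PacBio reads of roughly 10 kb can span a coding region of about 1 kb and its immediate flanks. We would then need the independent MED assembly to place the same foreign sequence between the same two genes. Misjoins happen, but with roughly 15,000 intergenic intervals available, a matching accident is very unlikely. Phloem feeding also supplies little plant nuclear DNA relative to the insect's own. The shared position is good evidence of real integration before the two lineages split.

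Could the ancestral signal have saturated? Over tens of millions of years, synonymous sites may well do so, but proteins change much more slowly. Even at roughly 30% identity across 250 residues, we should detect homologues and recover a broad grouping. The exact donor may remain unresolved, and because BLAST rank only approximates relatedness, we should let the trees settle any close calls.

So with whitefly entries excluded, we expect the candidates' closest matches to be plant RIPs, probably at modest identity, while the neighbours mostly match insect proteins, especially those of other hemipterans such as aphids and psyllids. A few neighbours may have no hit, and any tandem RIP copies will also match plants. In the trees, the candidates should fall within or beside plant RIPs, apart from bacterial and other insect RIPs, while the neighbours group with insects. Well-supported nesting within the plant sequences would be the strongest evidence for transfer from a plant.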